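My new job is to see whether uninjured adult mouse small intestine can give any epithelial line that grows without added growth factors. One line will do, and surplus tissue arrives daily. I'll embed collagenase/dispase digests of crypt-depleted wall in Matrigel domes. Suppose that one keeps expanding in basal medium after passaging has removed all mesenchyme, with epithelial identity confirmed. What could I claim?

Support from neighbouring stroma would be the usual objection, but the mesenchyme will be gone.

I do notice that digested cells go into matrix without attaching first. That can leave capable cells idle, perhaps for want of spreading, and with this preparation about two mice in three give nothing. Seeding in liquid on set gel for an hour before covering avoids most such failures.

Those failures matter when animals are counted, paired or scarce. Mine are none of these, and missed starts can't manufacture a growing line. I could claim that this tissue can yield factor-independent epithelium, without saying how often. I'll plate ordinary domes as planned and replate whatever grows every four to six days.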